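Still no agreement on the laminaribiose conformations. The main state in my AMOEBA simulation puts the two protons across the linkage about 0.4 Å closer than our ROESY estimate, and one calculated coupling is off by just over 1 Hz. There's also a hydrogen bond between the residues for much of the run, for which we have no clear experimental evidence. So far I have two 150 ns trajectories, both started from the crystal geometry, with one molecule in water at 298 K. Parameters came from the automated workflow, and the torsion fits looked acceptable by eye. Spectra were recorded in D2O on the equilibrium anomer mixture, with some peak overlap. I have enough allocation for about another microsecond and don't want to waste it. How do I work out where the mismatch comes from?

Check the comparison first, since that costs no allocation, then sampling, then parameters.

- Average distances as r⁻⁶ and couplings frame by frame over whole trajectories. Recheck ROESY calibration, overlap and TOCSY artifacts, since 0.4 Å means over twofold in intensity. A 1 Hz miss is near Karplus uncertainty, and D2O hides hydroxyl protons, so the hydrogen bond remains plausible.
- Both runs may be trapped. Spend about 600 ns on metadynamics over both glycosidic torsions, split between anomers, then weight predictions by your measured anomer ratio.
- If the converged ensemble still disagrees, compare conformers with and without that hydrogen bond against quantum energies. Check hydroxyl electrostatics before refitting torsions, and keep 400 ns for validation.

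If shifting basin energies by about 0.5 kcal/mol reconciles both observables, you are within ordinary force field error.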